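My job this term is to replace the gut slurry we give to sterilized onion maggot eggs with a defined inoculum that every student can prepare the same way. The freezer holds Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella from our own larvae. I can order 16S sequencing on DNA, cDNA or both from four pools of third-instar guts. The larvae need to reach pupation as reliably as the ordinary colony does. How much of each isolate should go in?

My instinct is cDNA, since DNA also counts dead cells. That instinct would cost me most of the larvae. These five strains in RNA-like proportions leave about a quarter of normal survival, which is worse than rearing the maggots germ-free. In DNA-like proportions they support normal survival, so DNA will set my ratios.

There is a working recipe to start from. I'll grow each isolate separately, bring it to 10^7 CFU/mL in PBS, and combine Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella at 60:15:20:1:4 by volume. Every 100 sterilized eggs get 1 mL.

DNA and RNA comparisons don't come out alike in every lab, so I want confirmation in our colony. Counting hatched eggs won't provide it, because hatch looks fine even under a harmful mixture. I need survival and weight, with one group given the natural community and another left germ-free. Survival below the germ-free group would mean my mixture does harm.

If both measures match the natural group, this becomes the lab protocol. If they fall short, I'll adjust the ratios toward our own DNA profiles and retest.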